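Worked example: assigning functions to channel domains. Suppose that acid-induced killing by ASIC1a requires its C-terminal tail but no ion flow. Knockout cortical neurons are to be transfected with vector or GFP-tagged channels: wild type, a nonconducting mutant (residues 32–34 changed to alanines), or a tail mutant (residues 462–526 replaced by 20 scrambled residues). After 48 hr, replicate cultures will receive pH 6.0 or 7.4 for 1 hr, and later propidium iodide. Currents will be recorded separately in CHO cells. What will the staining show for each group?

Let's start with what each construct has. Wild type has a working pore and a tail. The residue 32–34 mutant keeps its tail but passes no current. The tail mutant keeps the pore and extracellular acid sensor but loses the sequence that we suppose signals death. Vector supplies no channel.

We should ask whether each mutation removes only the intended function. The nonconducting mutant must still reach the surface and change shape in acid, and a flat CHO recording cannot distinguish a dead pore from an absent protein. However, these residues lie in a region involved in gating and permeation, far from the proton sensors, so loss of conduction with sensing preserved is reasonable. Trafficking would have to fall severely to erase killing by an overexpressed channel. Likewise, the tail mutant could protect merely by being absent from the surface, but substantial CHO currents would argue against that. Surface labelling in neurons would settle either doubt.

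We also need to consider which cells we count. Only a minority of neurons will be transfected, so scoring the whole dish would dilute the differences. The GFP tags let us score the relevant cells, and a membrane-bound fusion should be retained reasonably well when the membrane becomes leaky. With a fluorescent marker in the vector group and enough time for death to develop, this should not alter the pattern.

At pH 7.4, we therefore expect low background propidium iodide staining in all four groups. After pH 6.0, wild-type and nonconducting-mutant neurons should both show clearly increased staining, to roughly similar levels, while vector and tail-mutant neurons should stay near background. In CHO cells, we expect acid-evoked currents from wild type and the tail mutant, but none from the nonconducting mutant or vector. Death should follow the intact tail, whether or not current flows.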